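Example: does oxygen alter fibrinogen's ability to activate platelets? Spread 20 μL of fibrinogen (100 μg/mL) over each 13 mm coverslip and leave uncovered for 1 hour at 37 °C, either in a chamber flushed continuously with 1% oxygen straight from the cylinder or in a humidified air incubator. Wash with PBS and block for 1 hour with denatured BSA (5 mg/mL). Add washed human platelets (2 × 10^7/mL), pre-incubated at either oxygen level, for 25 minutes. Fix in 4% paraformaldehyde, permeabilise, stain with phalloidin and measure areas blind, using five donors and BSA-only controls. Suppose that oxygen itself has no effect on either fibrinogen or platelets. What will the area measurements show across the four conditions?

Let's follow the drop. We spread 20 μL over 1.3 cm², making a film about 0.15 mm deep. In the humidified incubator it stays wet. Cylinder gas, however, is essentially dry, and at 37 °C roughly half a litre can carry away all that water. With continuous flushing, we should expect the film to dry within the hour.

Does that change the coating? We supply 2 μg of fibrinogen, or 1.5 μg/cm², roughly several monolayers' worth. The wet coverslip adsorbs about one layer, and the excess washes off. Drying deposits everything, concentrates the salts and exposes the protein to a receding air interface, encouraging unfolding and aggregation. PBS won't reliably undo that, and BSA only fills gaps. So coverage can differ, as can conformation, but through water loss. Our BSA-only controls won't reveal this, since they have no fibrinogen to alter.

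Could the platelet suspensions also evaporate during pre-incubation? In ordinary tube volumes the fractional loss should be far smaller, so we expect little effect there.

The four conditions should therefore split into two pairs by coating atmosphere, with platelet pre-incubation making little difference within each pair. Areas will most likely be smaller on the coverslips coated at 1% oxygen, because dense, aggregated fibrinogen tends to support spreading poorly, although the direction is less certain than the drying. That would look like an oxygen effect on fibrinogen. We should humidify the gas, coat in matched humid chambers at equal flow, and confirm that both films stay wet. All four conditions should then agree.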